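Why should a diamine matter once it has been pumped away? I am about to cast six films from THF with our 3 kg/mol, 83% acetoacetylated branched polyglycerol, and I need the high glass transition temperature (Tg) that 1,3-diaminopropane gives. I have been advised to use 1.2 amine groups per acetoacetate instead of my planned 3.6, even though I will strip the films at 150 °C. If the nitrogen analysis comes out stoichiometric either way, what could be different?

At 2.4 or more amine groups per acetoacetate, 1,3-diaminopropane lowers this network's Tg despite stripping and stoichiometric nitrogen. Nitrogen analysis counts atoms, not crosslinks.

The cause is unsettled. Diamine attached at one end may cyclize onto its own enamine, forming a six-membered aminal instead of a crosslink. Alternatively, heating with the excess could cleave esters or leave acetoacetates unlinked.

The remedies work either way. The default is 2,2′-(ethylenedioxy)bis(ethylamine) or Jeffamine D230, but since you need the higher Tg, keep 1,3-diaminopropane and cast all six at 1.2, using 24 µL per 83 mg of polymer.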